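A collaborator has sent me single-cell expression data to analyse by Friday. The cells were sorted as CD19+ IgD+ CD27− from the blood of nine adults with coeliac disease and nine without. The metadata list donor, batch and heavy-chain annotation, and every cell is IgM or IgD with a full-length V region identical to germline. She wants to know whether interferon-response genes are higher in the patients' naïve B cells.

Can I take the naïve label at face value? I would hesitate if it rested on surface staining alone. Memory cells lacking CD27 can share that gate, and when their frequency follows disease they can imitate a change in expression. Estimates are mixed, running high with CITE-seq gating and low after fluorescence sorting, so each dataset deserves a look at its own receptors.

Here the metadata already answer that. Every cell has an unswitched, unmutated heavy chain, which is evidence independent of the sorting antibodies. Neither group contains a mutated or switched population to adjust for. I have no reason to request another sort with CD20, CD21 and CD24 gates, which would discard useful cells and remain unproven at the bench.

I will proceed normally. After routine quality filtering, I will sum counts by donor, model disease with batch as a covariate, and test a prespecified interferon gene set. Donors will be the replicates. The report will give the effect size, its uncertainty and the marker and receptor definitions of the cells.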